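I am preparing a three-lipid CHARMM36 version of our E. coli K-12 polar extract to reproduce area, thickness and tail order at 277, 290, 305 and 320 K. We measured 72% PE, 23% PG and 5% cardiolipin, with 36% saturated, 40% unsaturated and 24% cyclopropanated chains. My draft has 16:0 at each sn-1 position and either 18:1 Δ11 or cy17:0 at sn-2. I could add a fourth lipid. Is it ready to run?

Palmitoyl at each sn-1 position locks your model at 50% saturation, fourteen points above your measurement. That risks partial gelling at 277 K. Correcting it alone may be insufficient, since you have also dropped fluidising minor chains such as 16:1. Use non-native oleoyl (18:1 Δ9) in place of Δ11, because a bend nearer mid-chain helps replace their effect.

Take the fourth lipid and build this mixture:

- Use 66% POPE and 6% DOPE.
- Add 23% PG with two cy17:0 cis-9,10 chains.
- Add 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0.

Every hundred lipids then hold 210 chains, of which 76 are saturated, 83 unsaturated and 51 cyclopropanated, closely matching your analysis.

Not every lab finds the same benefit, so run the full composition at your four temperatures too, with microsecond replicates at the coldest. Compare values and slopes for area, thickness and trans dihedral fraction. At 277 K, a trans fraction below about 62% suggests fluid tails, while about 65% suggests some gel. Experimental thickness is usually too imprecise to choose between these models.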